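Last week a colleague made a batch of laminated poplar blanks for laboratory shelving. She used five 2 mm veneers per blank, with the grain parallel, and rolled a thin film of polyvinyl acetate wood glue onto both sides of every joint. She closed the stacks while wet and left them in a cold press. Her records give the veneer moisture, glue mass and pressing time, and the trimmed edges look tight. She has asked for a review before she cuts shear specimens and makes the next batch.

Keep the total spread in each joint within the glue maker's range, and carry on coating both faces. Nothing in this account calls for a different lay-up.

Double coating is a concern when citric acid is the only binder. The acid reacts with the wood's own polymers, which then act as the adhesive, and two equally treated poplar faces can come apart after hot pressing. Those joints are made with one treated face against bare wood. These blanks, however, were bonded with polyvinyl acetate, which supplies its own polymer film as water leaves the joint. Spreading it thinly on both surfaces is ordinary practice and helps to wet them.

The next batch can follow the usual routine.

1. Confirm that the veneers are clean and that their moisture content and the room temperature suit the product.
2. Multiply the recommended spread per joint by the joint area, and roll half of that mass onto each mating face. Weigh a sheet before and after coating as a check.
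3. Stack the five plies with parallel grain, and close the press within the stated assembly time, while the glue is still wet.
4. Apply the recommended pressure for the full pressing time. A fine, continuous bead at the edges suggests that coverage is adequate.
5. Let the blanks reach full strength, and condition them together before cutting.
6. Examine the sawn edges, test dry shear on specimens from several blanks, and record whether each breaks in the wood or in the glue.

Tight edges alone do not establish strength, so she should test the first batch as planned and compare it with what the shelving requires. If a joint proves weak, the first things to examine are missed patches, glue that skinned over and uneven pressure.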